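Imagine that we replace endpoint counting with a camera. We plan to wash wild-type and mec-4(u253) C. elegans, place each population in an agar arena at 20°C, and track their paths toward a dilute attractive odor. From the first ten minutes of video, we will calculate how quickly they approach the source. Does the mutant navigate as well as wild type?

Ordinarily you would add odor and start filming at once, but washing leaves this mutant clumped for about a quarter of an hour. Your whole recording would fall within that period, and a slow departure could look like poor navigation. In endpoint assays, where clumping may or may not alter the final score, a workable schedule is 15 minutes for dispersal, then odor, then azide 5 minutes later. It is not proven better, and tracking is a different design, so check your arena on camera. Give both strains the same 15 minutes, verify that they have separated, and only then introduce the odor.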